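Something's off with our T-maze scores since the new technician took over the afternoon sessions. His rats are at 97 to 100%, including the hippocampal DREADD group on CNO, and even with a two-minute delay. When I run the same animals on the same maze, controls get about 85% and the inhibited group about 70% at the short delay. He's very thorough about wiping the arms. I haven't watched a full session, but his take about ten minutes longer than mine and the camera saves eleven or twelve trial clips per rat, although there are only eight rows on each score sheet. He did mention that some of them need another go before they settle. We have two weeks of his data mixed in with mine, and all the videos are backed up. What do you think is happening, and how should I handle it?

My best bet is that he reruns trials after an error or hesitation and records only the successful attempt. That would explain the extra clips, the longer sessions and "another go", and it would erase both the CNO and delay effects. He probably thinks those runs don't count.

1. Before raising it, compare clips with score sheets for three or four rats, including some on CNO. If the omitted runs are mostly wrong choices, you have your answer. If they all come first, he may be giving warm-up trials, though that alone would hardly produce 100%.

2. Ask him to show you a normal session and explain when he repeats a trial. Keep it friendly, because you need an accurate account, including whether he rewards the repeats.

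3. If first attempts really are near perfect, look for cues, such as baiting only the correct arm or standing to one side. Put inaccessible food in both arms and fix where he stands. Check his delays and dosing times too.

4. Have both his sessions and yours rescored from video, blind to treatment. Use the first eight attempts, with one definition of a choice, such as all four paws in the arm. Keep the original sheets and log the corrections.

5. Flag his sessions even after rescoring, since repeats change reward history and trial spacing. Analyze with and without them, remembering that handler may be confounded with time of day. Exclude any session whose trial order you can't reconstruct, and tell your PI now.

6. Before he tests again, write down the rules: every started trial gets a row, errors are never rerun, and no choice within a set limit, say 90 seconds, is an omission. Score a couple of sessions independently and compare.

The rats should still be usable. Run two or three drug-free sessions to check their baseline after the extra practice, and from now on match clip counts to rows each day.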